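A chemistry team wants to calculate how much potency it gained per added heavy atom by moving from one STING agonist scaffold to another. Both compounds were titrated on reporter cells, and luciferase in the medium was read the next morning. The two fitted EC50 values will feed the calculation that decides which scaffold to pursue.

Neglecting decay, reporter signal at concentration c is the integral of secretion rate up to time t. Its midpoint can therefore depend on t, with slower agonists gaining apparent potency for longer.

Define R(t) = EC50_B(t)/EC50_A(t) and S = EC50(early)/EC50(late). Substitution gives R(late)/R(early) = S_A/S_B. Time cancels only when the shifts match, so the scaffold's apparent gain could change by more than tenfold.

Obtain complete curves at several times, including 8 and 24 hours, and compare phosphorylation onset at each compound's EC80. If R moves, calculate the gain separately for each time.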